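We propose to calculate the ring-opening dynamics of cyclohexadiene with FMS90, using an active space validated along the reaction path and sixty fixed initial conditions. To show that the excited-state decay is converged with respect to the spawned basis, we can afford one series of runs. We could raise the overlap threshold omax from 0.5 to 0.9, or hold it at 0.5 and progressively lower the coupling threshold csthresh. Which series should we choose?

Reviewers usually question the surfaces, but your validated active space answers that. My concern is whether each control moves in only one direction. A convergence series needs every step to be more permissive than the last. If a control opens one gate while closing another, the end of the series may be the most restricted calculation of all.

Your first series has that defect. It admits more nearly redundant children while turning away more of those that differ from their parents. Cyclohexadiene may prove insensitive, but any slowing at 0.9 would probably be an artifact, which you would be presenting as your best result.

Choose the second series, because csthresh does converge as it decreases. By contrast, omax sets both the least overlap a child needs with its parent at spawning and the most it may have with existing functions after back-propagation. Both 0.9 and 0.1 can discard useful spawns. Keep 0.5, and lower csthresh until spawning begins at the onset of each coupling peak and the populations settle. Repeat a few identical initial conditions at omax values of 0.4 and 0.6 to check stability.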